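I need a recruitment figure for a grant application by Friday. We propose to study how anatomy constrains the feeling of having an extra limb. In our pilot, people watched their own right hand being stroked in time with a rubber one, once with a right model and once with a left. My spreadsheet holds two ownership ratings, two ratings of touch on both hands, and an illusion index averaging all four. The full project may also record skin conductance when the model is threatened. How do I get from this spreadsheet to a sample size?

Recalculate the pilot effect from the ownership columns first, because your recruitment figure depends on it. When the real hand is visible, a left model can feel less like one's own while touch still seems to occur on both hands. Your index can therefore understate the effect, and halving an effect size roughly quadruples the required sample.

1. Average only the two ownership ratings in each condition, checking that at least one is worded without reference to side.
2. Take each person's right-minus-left difference, and divide the mean difference by the standard deviation of the differences to obtain dz.
3. For 80% power in a paired test at a two-sided alpha of 0.05, use n ≈ 7.85/dz² + 2.
4. Register that same ownership score as primary, with touch secondary.

Expect to need a few dozen people for ratings, and around fifty for the weaker skin conductance effect. Pilot estimates are noisy, so budget for a smaller dz too. Evidence that touch ignores side is slim, so inspect your own touch differences as well.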